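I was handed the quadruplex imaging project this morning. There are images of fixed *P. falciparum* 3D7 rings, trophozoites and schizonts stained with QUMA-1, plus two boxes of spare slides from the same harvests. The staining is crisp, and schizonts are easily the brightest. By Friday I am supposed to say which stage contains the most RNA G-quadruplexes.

Before ranking anything, I need to know what is glowing. QUMA-1 is RNA-selective in human cells, but in this parasite much of its signal appears to be nuclear and removable by DNase, while RNase removes only some. Whole-parasite brightness would overstate RNA. My schizonts could be brightest simply because they have replicated their DNA.

Telomeric quadruplexes might be outshining sparse RNA ones, though that is unproven. The evidence is thin and qualitative, so I have no correction factor for the existing images. I'll need the spare slides.

First, I'll permeabilise five per stage. One gets DNase at about 0.12 U/µl, one gets RNases A and T1, one gets both treatments, and two get buffer, all for an hour at 37°C.

Next, I'll stain with 1 µM QUMA-1 and DAPI, leaving one buffer slide unstained for background. DAPI will locate the nuclei and tell me whether the DNase worked.

Then I'll image at fixed settings, measuring nucleus and cytoplasm separately wherever I can resolve them. Rings may be too small. Each digested slide must be compared with buffer-treated parasites of its own stage.

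For each enzyme, I'll estimate the sensitive fraction as (buffer-only − digested)/(buffer-only − unstained), remembering that this is only a rough check. If fluorescence survives the double digest, I should suspect nonspecific binding or incomplete digestion.

Finally, I'll count as candidate RNA quadruplexes only the signal that RNase removes and DNase spares. Even that won't tell me how much RNA was folded while the parasites were alive.

If the digests aren't finished by Friday, I'll present the images as dye fluorescence that probably includes substantial DNA signal, and leave the stages unranked for RNA quadruplex content.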